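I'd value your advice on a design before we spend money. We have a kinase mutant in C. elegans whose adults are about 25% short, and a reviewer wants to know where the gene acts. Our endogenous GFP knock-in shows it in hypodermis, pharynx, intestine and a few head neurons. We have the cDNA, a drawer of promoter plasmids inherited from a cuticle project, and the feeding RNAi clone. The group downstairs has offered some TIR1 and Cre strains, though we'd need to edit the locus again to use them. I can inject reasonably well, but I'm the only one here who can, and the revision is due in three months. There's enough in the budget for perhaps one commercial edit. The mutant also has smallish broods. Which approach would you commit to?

I'd commit to tissue-specific rescue with extrachromosomal arrays. You have the cDNA, the injections are manageable for one person, and it usually answers this request. A new edit followed by crosses could consume most of your three months.

Build four tissue constructs, using elt-3 for hypodermis, myo-2 for pharyngeal muscle, ges-1 for intestine and rab-3 for neurons, plus a native-promoter positive control. Add SL2::mCherry to confirm expression. Sequence the inherited plasmids first, and check their timing, since many cuticle promoters are stage-specific and col-19, for example, comes on too late for larval growth. Even rol-6 and dpy-7 can fail to restore length when driving a Smad, possibly because they cycle with the molts. This varies between labs and may not apply to your kinase, so if you use either, check a negative result with elt-3.

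Inject at about 10 ng/µl (nearer 2 for myo-2, which can be toxic), with a marker and carrier DNA to 100 ng/µl. Start with the native and hypodermal constructs, since hypodermis is the best bet for body size. Given the small broods, inject heterozygotes or wild type and cross the arrays in if mutants yield too few lines. Keep three lines per construct, and measure about 30 carriers and 30 non-carrier siblings 24 hours after L4, blind, on three days. Allow three weeks for cloning, four for lines and two for measuring, which leaves about three spare.

Rescue shows where expression is sufficient. For evidence of requirement, try your RNAi clone on the knock-in now. If it reduces GFP and shortens the animals, repeat it in tissue-restricted rde-1 rescue strains from the CGC. That needs no injections, although the restriction can leak, and negative results in pharynx or neurons mean little.

I'd spend the money on a degron only if the reviewer explicitly asks about requirement, in which case order it today. It suits you better than Cre because auxin also controls timing. Before ordering, ask whether anyone has tissue-specific GFP nanobody::ZIF-1 strains, which could degrade your existing GFP-tagged kinase without another edit. If no single tissue rescues as well as the native construct, co-inject the constructs in pairs, starting with hypodermis plus pharynx, since one that fails alone can still add rescue.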